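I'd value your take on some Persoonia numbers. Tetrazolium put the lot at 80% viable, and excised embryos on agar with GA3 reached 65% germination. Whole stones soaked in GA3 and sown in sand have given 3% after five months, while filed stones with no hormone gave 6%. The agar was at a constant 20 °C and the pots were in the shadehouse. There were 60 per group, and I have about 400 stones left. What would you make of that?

Your lot looks sound, and the likeliest explanation is that the woody stone restrains an embryo that also has some physiological dormancy. GA3 may barely reach the embryo in whole stones, and filing leaves most of the restraint in place. The 3% and 6% are two and four seedlings, so they don't really differ. Temperature and moisture could also contribute, since only the embryos had steady conditions. Agar also keeps GA3 against the embryo, whereas watering may wash it out of stones in sand.

The obvious missing treatment is opening the stone and then adding GA3. I would use 180 stones in six groups of 30. At 20 °C, compare filed stones with GA3, seeds with half or all of the stone wall removed with and without GA3, and excised embryos as before. Put a second filed group and a second opened group, both GA3 treated, in normally watered sand in the shadehouse, since the best treatment in dishes may not be the best in pots. Try 500 ppm for 24 hours, crack stones slowly in a vice, and surface sterilise, because exposed seeds rot readily. Score weekly for twelve weeks, then cut the remainder to distinguish dormant from dead.

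For the other 220, use the easiest method that succeeded in the conditions where you will sow them. If only excision works, they could still give about 140 germinants before extraction and weaning losses. Keep the existing pots for another two years, as Persoonia often emerges once the stones have weathered.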